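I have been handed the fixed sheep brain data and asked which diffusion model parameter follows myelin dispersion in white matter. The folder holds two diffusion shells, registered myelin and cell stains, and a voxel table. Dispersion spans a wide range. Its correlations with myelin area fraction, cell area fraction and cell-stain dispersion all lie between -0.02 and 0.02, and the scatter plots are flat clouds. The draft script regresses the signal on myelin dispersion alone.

Can I keep that regression? It would mislead me if the dispersed voxels were also poor in myelin. The slope would then carry a small density-driven shift in the spherical mean, enough to make dispersion look like extra-axonal space replacing axons. Here dispersion is unrelated to density and to the other stain metrics, so adding them would barely move its slope. The script can stay.

I will regress each shell's l=0 and l=2 measures on centred dispersion, with the intercept as my baseline. The slope times the 0.1th to 99.9th percentile range of dispersion gives Δy, and resampling voxels gives its covariance C. From about 20,000 prior draws I will learn each candidate's derivative mean μ and covariance Σ, moving fractions in opposing pairs. Then I will evaluate Δy ~ N(aμ, a²Σ + C), integrate over change size a in both directions, and normalise across candidates.

Something always comes first in that ranking, so I will plot the winner against the measured change as usual. If they agree, I will report it.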